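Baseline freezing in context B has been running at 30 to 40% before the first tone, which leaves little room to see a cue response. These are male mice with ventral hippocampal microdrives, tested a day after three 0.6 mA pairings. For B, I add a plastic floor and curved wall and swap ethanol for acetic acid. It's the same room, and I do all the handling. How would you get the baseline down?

Most likely, you, the room and the tethering routine all predict shock. In order, I'd try these:

1. Habituate to plugging in for three to five days, and let mice settle for 15 minutes after connection.
2. Give two or three 10 minute tethered exposures to B before conditioning.
3. Change the transport box and lighting, and ideally the room or handler. Replace acetic acid, which can be aversive, with dilute vanilla.
4. If baseline still exceeds about 20%, drop to 0.4 or 0.5 mA.

Check your preshock videos first. Immobility there points to drive weight, cable drag or scoring. In that case, look from the side for mice resting the drive on the floor or wall, which can pass for freezing even by eye. Counterbalance the tether or lighten the drive, and check the threshold once posture is normal. For mice already conditioned, give one or two tone-free sessions in B before retesting.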